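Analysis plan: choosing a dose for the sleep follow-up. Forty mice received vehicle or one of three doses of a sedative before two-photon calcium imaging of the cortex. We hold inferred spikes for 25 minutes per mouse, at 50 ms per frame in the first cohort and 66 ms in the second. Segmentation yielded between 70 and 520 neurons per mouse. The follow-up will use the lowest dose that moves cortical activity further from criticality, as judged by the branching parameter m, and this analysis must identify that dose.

Doses will be compared at one common, sufficiently large neuron count. Multistep regression tolerates randomly missed spikes, but our frames sum spikes from a fixed subset of cells. That combination can underestimate m, severely below roughly 100 neurons. If we kept every cell, a dose group with poor yield could look effective and be chosen wrongly.

1. We will sum spikes across neurons into A(t), regress A(t+k) on A(t), and fit the slopes with r_k = b·m^k. All fits will share a lag range covering several autocorrelation times, τ = −Δt/ln(m), where Δt is the frame interval.

2. We will also fit an exponential with an offset and a straight line. A recording will be rejected as nonstationary if the offset more than halves the squared residual, the two τ values differ by more than twice the smaller, or the line beats the plain exponential. A clearly decaying curve will not be rejected merely because its mean slope is not significantly positive.

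3. For each mouse, we will refit many random neuron subsets at several sizes and plot m against count.

4. With doses concealed, we will select one count on the plateau, provisionally at least 125. That figure comes from a single model, so our curves will decide. Mice below it will be excluded and reported by dose. We will not reduce everyone to 70, because the bias also depends on the true m. Curves that are flat throughout would make matching unnecessary.

5. Each mouse will contribute its mean m over repeated draws, treated as a probable lower bound, especially if its curve is still rising.

6. We will convert the second cohort using m_50 = m^(50/66).

7. Because matching is an untested precaution, the selected dose must hold at other common counts, including one that restores excluded mice. Shuffling time must also flatten r_k to about zero.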